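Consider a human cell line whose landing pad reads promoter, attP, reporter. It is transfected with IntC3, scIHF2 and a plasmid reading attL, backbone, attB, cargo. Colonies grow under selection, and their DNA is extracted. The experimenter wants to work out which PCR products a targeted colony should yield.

A circle enters a chromosome at whichever site recombines, and that site determines the junctions. Phage biology suggests attB, but IntC3 favors attL here, without first removing the backbone. Exchanging arms gives POP′ × BOP′ → POP′ + BOP′, regenerating attP and attL. Reading around from attL therefore gives promoter, attP, backbone, attB, cargo, attL, reporter. It follows that primers should span promoter to backbone and cargo to reporter, since seeking attR would miss these clones. The preference rests on little evidence, so assay attB insertion and backbone-free circles alongside it.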